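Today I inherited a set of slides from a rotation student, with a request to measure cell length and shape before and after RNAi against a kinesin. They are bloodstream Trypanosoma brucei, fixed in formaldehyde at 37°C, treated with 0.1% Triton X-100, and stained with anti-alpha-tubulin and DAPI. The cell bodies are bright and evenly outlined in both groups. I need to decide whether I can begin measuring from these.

I pause briefly over the 37°C fixation. In bloodstream forms it can erase the antibody signal from proteins tucked beneath the variant surface glycoprotein, such as GPI-PLC, apparently by cross-linking the coat above them. Detergent does not bring that signal back. If I were looking for such a protein, or one whose location was unknown, I would want fresh cells chilled, washed and fixed at 0°C.

The only antibody on these slides is against tubulin, though, and the cells were permeabilized. Tubulin stains under those conditions at either temperature. Nor is anyone using it to vouch for a second antibody that gave no signal. It is simply supplying the outline I need, so I will use the slides as they are.

I will have the labels coded, calibrate the pixel size, and trace the midline of each intact, isolated cell. I will record width and count nuclei and kinetoplasts as well, so that I compare similar cell-cycle stages. Then I will decode the labels and summarize the measurements by independent culture.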